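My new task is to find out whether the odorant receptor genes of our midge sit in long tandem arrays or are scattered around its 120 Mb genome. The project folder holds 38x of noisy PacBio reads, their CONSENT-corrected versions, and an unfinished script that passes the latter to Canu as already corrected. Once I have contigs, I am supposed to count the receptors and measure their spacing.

I can only see arrays if the contigs span them. This script risks shrinking contigs to tens of kilobases and dropping roughly a third of the genome, which would make clustered genes look scattered or absent. I will point Canu at the raw reads and let it correct them. I will also try miniasm both on corrected reads and on raw reads with polishing afterward, as early correction sometimes breaks up its contigs too. The risk is thinly documented, so I will compare assembly sizes, contiguity and base accuracy before counting anything.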